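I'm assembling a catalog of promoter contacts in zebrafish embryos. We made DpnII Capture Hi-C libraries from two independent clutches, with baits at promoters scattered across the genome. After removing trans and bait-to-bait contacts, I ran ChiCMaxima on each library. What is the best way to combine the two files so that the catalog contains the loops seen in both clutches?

Pair calls that lie close together for the same promoter. Even excellent libraries record few of the possible ligation products, so one loop often peaks on different fragments in different clutches. A simple intersection would probably retain under 10% of your calls. That figure depends on the software and nears 50% for GOTHiC, without implying more accurate loops.

Take each call and note the distance to the nearest one for its bait in the other clutch, working in both directions. Draw a histogram and use it to set the allowed separation. Begin with 20 kb, which can also suit a four-base cutter such as DpnII. Put calls supported within that distance in the catalog, and give both exact and tolerant percentages, defining the total you divided by.

Experience across labs is uneven, so confirm that this works in your embryos. Superimpose the clutches' smoothed, quantile-normalized profiles and look for common peaks beneath paired and unpaired calls. Label entries as contact regions, since this allowance is too wide to resolve single enhancers.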